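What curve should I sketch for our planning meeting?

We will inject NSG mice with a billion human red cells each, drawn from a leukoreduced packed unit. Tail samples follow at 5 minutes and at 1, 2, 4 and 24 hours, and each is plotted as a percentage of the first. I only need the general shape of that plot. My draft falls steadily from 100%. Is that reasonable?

Yes, keep your falling curve. A climb above 100% is expected with unwashed, leukocyte-enriched whole blood, where cells sequestered before the first sample apparently reenter the circulation. Your cells come from a leukoreduced packed unit, and that product declines without rebounding.

Plot 100 times each frequency divided by the 5-minute frequency. Draw the line through 50% at roughly 4 hours, allowing a few hours either way, and bring it close to zero at 24 hours. Label the axis "percent of 5-minute value," since it does not show the fraction of the dose.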